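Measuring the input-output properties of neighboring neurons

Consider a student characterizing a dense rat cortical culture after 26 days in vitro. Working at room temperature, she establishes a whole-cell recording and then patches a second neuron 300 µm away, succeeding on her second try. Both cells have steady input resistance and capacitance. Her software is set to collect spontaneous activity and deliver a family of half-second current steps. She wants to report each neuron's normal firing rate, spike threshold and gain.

Although both recordings look ready, she should wait ten minutes from the last seal. Fluid leaving a pipette and the tip pressing on the membrane open mechanosensitive channels, producing a calcium wave that travels at roughly 50 µm/s. The calcium plateau lasts under a minute, but responding neighbors remain more excitable for several. Early steps can underestimate their threshold by about 2 mV and overestimate evoked firing by about a quarter, while resistance and capacitance look normal.

A sound sequence starts with resting the first cell and measuring its baseline. The second pipette is then lowered with minimal pressure while the first cell's voltage is recorded. A prolonged depolarization, delayed here by about six seconds, suggests a response. Every approach resets the clock, including unsuccessful ones. After a fixed wait, ideally ten minutes and never under five, spontaneous activity is logged and the steps follow. Cell-attached recording warrants the same precaution, even with bath solution in the pipette.

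Because recovery is only coarsely characterized, she should retest pilot responders at 2, 5 and 10 minutes against their own baselines. Whether slices or warmer cultures behave similarly is not established.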